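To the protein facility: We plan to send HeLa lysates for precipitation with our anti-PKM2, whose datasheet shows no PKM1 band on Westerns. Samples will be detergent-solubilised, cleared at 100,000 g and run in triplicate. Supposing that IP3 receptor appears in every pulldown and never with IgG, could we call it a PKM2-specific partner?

Reply: Trapped membrane fragments would be most reviewers' objection, but your solubilisation and spin address that. Our concern is that identity rests on one reagent, certified under other conditions. Unexamined settings can hold additional targets, whose properties get booked to the intended one. In early chick retina, a traditional ganglion cell stain also marks other young neurons, so ganglion cells are overcounted.

Native PKM1 could be your extra target, making the receptor seem more selective than it is. A Western-clean anti-PKM2 can retrieve both PKM1 and IP3 receptors from PKM2-knockout cells, so your result would leave the isoform undecided.

Please send knockout lysate too. We will process it identically and probe all input, IgG and IP lanes for PKM1, PKM2 and receptor. You can call recovery PKM2-dependent if receptor and PKM1 drop out of the knockout pulldown while remaining in its input.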